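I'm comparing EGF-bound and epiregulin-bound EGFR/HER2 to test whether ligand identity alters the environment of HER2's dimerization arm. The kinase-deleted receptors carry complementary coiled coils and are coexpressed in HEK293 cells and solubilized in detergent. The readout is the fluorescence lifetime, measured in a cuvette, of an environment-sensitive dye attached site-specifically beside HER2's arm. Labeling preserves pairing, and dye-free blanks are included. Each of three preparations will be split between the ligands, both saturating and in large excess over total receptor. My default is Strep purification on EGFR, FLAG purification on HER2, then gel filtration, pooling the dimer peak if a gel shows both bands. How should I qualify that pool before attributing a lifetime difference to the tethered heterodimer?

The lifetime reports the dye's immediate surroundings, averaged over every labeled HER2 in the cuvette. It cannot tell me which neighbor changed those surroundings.

So I need to know what company the labeled HER2 keeps, which is a narrower demand than knowing everything in the tube. To survive the Strep step, HER2 should be attached to EGFR. The complementary coils hold that pair together, labeling preserves it, and HER2 has little inclination to form its own dimers. Taking the dimer peak then selects against aggregates, lone receptors and free dye. I can reasonably expect the light to come from tethered pairs.

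EGFR does dimerize with itself, and I couldn't exclude those dimers from a similarly sized peak just by seeing two bands. But I can't find a route from their presence to a false lifetime difference. They carry no label, and my blanks account for their background. They can't starve the heterodimers of either ligand, since I'm adding a large excess over total receptor. They would inflate a protein assay, but that number never enters a fit of fluorescence decay. Measuring their abundance would leave my answer unchanged.

I'll go ahead with Strep, FLAG and gel filtration, and pool on the two-band gel as planned. If the EGF and epiregulin halves differ consistently across my three preparations, I'll report a ligand-dependent change in the environment beside HER2's arm in the tethered heterodimer.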